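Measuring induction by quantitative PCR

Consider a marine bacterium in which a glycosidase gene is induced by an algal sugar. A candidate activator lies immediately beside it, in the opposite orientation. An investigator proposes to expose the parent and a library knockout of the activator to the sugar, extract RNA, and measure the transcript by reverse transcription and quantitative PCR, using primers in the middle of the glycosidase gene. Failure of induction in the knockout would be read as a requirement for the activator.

The first task is to establish that the knockout still has a glycosidase promoter to induce. A library deletion can extend through a neighbor's control region and into its first codons. Primers in the middle of the gene give no warning, because their binding sites survive, and induction could fail simply because the promoter is gone. An overlap of this kind is known between yqhC and yqhD in the E. coli Keio collection. That case does not establish how common overlaps are elsewhere, but it justifies checking before any RNA is prepared.

1. Define the replaced interval by aligning the construction primers' homology arms to the parent genome, or by sequencing both cassette junctions.

2. Search that interval on both strands for neighboring coding sequences, promoters, ribosome binding sites and regulator binding sites. A strain that spares them can be used as planned, with a cassette control.

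3. Where the interval reaches the glycosidase gene or its control region, report the strain as a combined disruption. Neither further replicates nor cassette excision will make it informative about regulation.

4. Construct a replacement deletion within the activator's coding sequence, retaining all intergenic DNA, and sequence its junctions. Where control elements are poorly defined, one option is to make two versions, starting just after the start codon and farther inside.

5. Sample the new strain, the library strain, the parent, a glycosidase knockout and an unrelated knockout with the same cassette, each with and without sugar. Include reactions without reverse transcriptase.

6. For each sample, calculate ΔCq as the target Cq minus that of a stable reference gene. Assuming that both products double each cycle, fold induction is 2 raised to the power of (uninduced ΔCq minus induced ΔCq).

7. Supply the activator alone on a plasmid. This should restore induction in a clean deletion, but it cannot replace a missing promoter.

Conclude that induction requires the activator only when it is lost, and then rescued, in a strain whose glycosidase gene and control region are intact.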